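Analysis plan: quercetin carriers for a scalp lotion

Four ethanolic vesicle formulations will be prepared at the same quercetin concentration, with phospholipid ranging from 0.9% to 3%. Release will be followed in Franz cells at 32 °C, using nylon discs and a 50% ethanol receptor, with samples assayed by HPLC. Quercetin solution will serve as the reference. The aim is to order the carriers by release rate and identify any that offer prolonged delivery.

The carriers differ in lipid content, and all are due to be measured through nylon. In this system, nylon slows a formulation with 2.7% phospholipid about threefold relative to PTFE, turning the fastest releaser into the slowest. Dissolved quercetin crosses both at nearly the same rate. A large difference from the reference therefore cannot establish that nylon is suitable or that delivery is prolonged.

**Membrane.** Hydrophobic 0.2 µm PTFE will replace nylon in every cell. This is the amendment that matters most. It rests on PTFE's lower drug retention and shorter lags, which fall short of proving that its ranking is the true one. Discs will be soaked for one hour in equal volumes of ethanol and water before mounting.

**Runs.** Every carrier and the reference will be run in replicate with matched dose, stirring and sampling times. The leanest carrier will not stand in for the others, since at 0.9% phospholipid nylon gives rates similar to PTFE or only about a fifth lower. Nor will a lipid cutoff be used to permit nylon, because the formulation known to be affected also has larger vesicles and higher entrapment.

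**Rate and lag.** Cumulative quercetin per unit area, corrected for withdrawn samples, will be plotted against time. The slope of the linear portion will give the rate, and its intercept on the time axis will give the lag.

**Retention.** Each used disc will be cut up and sonicated for 15 minutes in 1 mL of ethanol. The extract will be assayed without contact with nylon filters, and retained drug will be expressed as a percentage of the dose.

**Decision.** Rate, lag and retention will be reported with their scatter and the membrane material. Carriers will be ordered by their rates through PTFE, and those that cannot be separated beyond replicate scatter will be treated as tied.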